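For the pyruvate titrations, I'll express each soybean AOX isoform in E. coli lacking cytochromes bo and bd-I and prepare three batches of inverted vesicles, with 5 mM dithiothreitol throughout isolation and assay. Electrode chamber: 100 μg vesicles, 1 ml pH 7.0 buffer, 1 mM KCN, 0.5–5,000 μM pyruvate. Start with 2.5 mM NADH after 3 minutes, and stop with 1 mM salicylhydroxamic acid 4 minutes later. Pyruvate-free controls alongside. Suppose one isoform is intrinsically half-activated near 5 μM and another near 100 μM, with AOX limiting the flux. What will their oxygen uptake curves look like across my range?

Pyruvate activation needs the regulatory cysteine of AOX to be a free thiol. If the subunits became disulfide-linked during vesicle preparation, that fraction would be largely inactive and unresponsive, flattening the curves. Here, though, 5 mM dithiothreitol is present from isolation through the seven-minute assay, in vast excess over the enzyme. Both isoforms should stay reduced and respond with their intrinsic sensitivities.

Each electrode trace should show a roughly linear fall in oxygen after NADH, steeper with more pyruvate, then nearly level off after salicylhydroxamic acid. I'll subtract that residual slope, then express the increase over the pyruvate-free rate as a fraction of the maximum increase for each batch.

Assuming simple saturation, fractional activation is [pyruvate]/(K + [pyruvate]), where K is the half-activating concentration. The approximate values are:

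| Pyruvate (μM) | K = 5 μM | K = 100 μM |
|---|---|---|
| 0.5 | 9% | 0.5% |
| 5 | 50% | 5% |
| 50 | 91% | 33% |
| 100 | 95% | 50% |
| 500 | 99% | 83% |
| 5,000 | 100% | 98% |

On a logarithmic axis, I'll see two S-shaped curves rising from their basal rates, with midpoints about twentyfold apart. Their absolute heights will depend on each isoform's expression and turnover. The sensitive isoform will level off by about 100 μM and the other in the low millimolar range, so my titration covers both transitions.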